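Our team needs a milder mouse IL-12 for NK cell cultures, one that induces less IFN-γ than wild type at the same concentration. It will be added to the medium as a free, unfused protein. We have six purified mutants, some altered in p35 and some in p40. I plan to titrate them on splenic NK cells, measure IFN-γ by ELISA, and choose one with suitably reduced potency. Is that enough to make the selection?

Yes, that assay measures exactly the property you want.

Selecting on potency becomes risky when an attached antibody is supposed to bring the activity back on chosen cells. On PD-1-positive reporters, for example, anti-PD-1 greatly strengthens a p40 mutant with poor cell binding but leaves a weakened p35 mutant with good cell binding essentially unchanged. Low potency alone doesn't tell those two apart. Your protein, however, goes into the medium unfused, and nothing has to restore its activity. A mutation in either subunit can serve, whether or not it reduces attachment to cells.

Put a dilution series of each mutant and of wild type on the same NK preparation, and include wells without IL-12. Keep cell number, incubation time and any supporting cytokines constant. Plot IFN-γ against concentration, and compare the curves, paying most attention to the range you intend to use in culture. You have no need for a cell-binding screen or antibody-fusion controls. Take the mutant whose curve gives the reduction in IFN-γ that your cultures call for.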